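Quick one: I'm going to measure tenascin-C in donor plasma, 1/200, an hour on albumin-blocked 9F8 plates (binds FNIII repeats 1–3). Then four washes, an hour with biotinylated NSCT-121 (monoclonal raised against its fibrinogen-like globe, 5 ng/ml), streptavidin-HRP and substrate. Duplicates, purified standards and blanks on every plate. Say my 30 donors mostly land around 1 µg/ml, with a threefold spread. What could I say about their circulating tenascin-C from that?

Let's put rough amounts in a 100 µl well. At 1/200, we have 5 ng/ml tenascin-C, or 0.5 ng, which is about 2 fmol of subunits. A typical antibody coat has far more capacity, so capture shouldn't saturate.

Beside that sits fibrinogen, at around 3 mg/ml in plasma, or 1.5 µg per well. With a 3,000-fold mass excess of a homologous protein, could NSCT-121 be reporting fibrinogen? We would need it both to stay and to be recognised. But 9F8 captures through unrelated FNIII repeats, the plastic is blocked, and four washes precede detection. Even if a nanogram stuck, it would need to be recognised roughly a tenth as well as tenascin-C to add 20%. That is unlikely for a monoclonal facing a substantially diverged relative, particularly at only 33 pM, where weak binding contributes very little.

Could that dilute detection antibody run out? We supply about 3 fmol, comparable to the total target, but at typical association rates only roughly 1–10% of captured sites fill in an hour. Depletion is therefore modest, and the standards experience the same kinetics, so the curve accounts for it.

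Provided the wells fall within that curve, we can say these donors have about 1 µg/ml circulating tenascin-C, with roughly threefold variation between them, well beyond ordinary assay scatter. We should report the median and range relative to the purified standard. The measurement covers molecules carrying both epitopes, without distinguishing splice variants or counting fragments that lack either site.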